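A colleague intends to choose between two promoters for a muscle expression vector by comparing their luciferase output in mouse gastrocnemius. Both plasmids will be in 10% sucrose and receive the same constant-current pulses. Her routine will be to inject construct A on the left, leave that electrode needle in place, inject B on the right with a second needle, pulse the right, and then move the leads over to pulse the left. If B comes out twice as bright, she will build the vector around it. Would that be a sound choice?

**Review:** That routine could produce a twofold lead for B even if the promoters were identical. B is pulsed just after injection, while A always waits through a second injection and a change of leads. In mouse gastrocnemius, sucrose holds conductance down only briefly, and a one-minute delay before constant-current pulses cuts expression by about half. The late leg still expresses far more than an unpulsed one would, so nothing would look like a failed delivery.

Matching the current does not match the treatment. Recovering conductance lowers the voltage and hence the field, which probably accounts for the loss. Alternating the order would share the penalty between constructs, but would still waste signal and add scatter.

She should finish one leg before starting the other. With the stimulator programmed and the leads attached, she inserts, injects, centers the electrodes and pulses immediately, noting the voltage. Only then does she connect the second needle and repeat. She should choose the promoter from legs treated in that way.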